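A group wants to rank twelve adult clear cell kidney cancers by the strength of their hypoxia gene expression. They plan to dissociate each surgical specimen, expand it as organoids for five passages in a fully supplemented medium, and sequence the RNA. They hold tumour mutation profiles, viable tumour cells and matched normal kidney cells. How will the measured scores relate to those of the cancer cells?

Assuming similar RNA content per cell, a gene's measured expression is fT + (1 − f)N, where f is the tumour fraction and T and N are tumour and normal expression. The ranking therefore depends on purity.

If tumour and normal cells multiply by a and b per passage, then after n passages:

f/(1 − f) = [f₀/(1 − f₀)] × (a/b)ⁿ.

A hypothetical twofold normal advantage turns 90% tumour into roughly 20% within five passages.

Omitting a factor multiplies a/b by r(tumour)/r(normal), where r is growth without it divided by growth in full medium. Both tissues must therefore be measured, and mutations supply neither value. Approximate r from two-week organoid counts in equally seeded, parallel cultures lacking one factor each. Choose omissions that keep r(tumour) near one and lower r(normal).

Generally, this means removing A83-01 and R-spondin1 from the outset. EGF stays, because most tumours need it even after VHL loss.

Separate cultures may not predict mixtures exactly, so verify VHL allele fraction and 3p loss across passages before ranking.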